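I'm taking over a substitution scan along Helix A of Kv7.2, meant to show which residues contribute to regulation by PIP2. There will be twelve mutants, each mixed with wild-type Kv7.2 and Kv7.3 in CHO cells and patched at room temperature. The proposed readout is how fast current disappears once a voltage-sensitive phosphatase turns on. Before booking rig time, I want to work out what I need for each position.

Above all, I need absolute current density at +40 mV with and without PIP5K, for each mutant and for wild type. Increasing PIP2 synthesis tells me whether a channel is short of lipid at rest. Wild type should gain roughly 50%, and if it gains nothing I'll troubleshoot the kinase first.

That doubles my transfections, but position 337 justifies it. With threonine or glycine there, current decays several times more slowly, which I'd be tempted to call tighter binding. Yet those channels start below half of normal current and rise about fourfold with PIP5K, closing the gap. I can't assume that the neighboring residues do the same, so each gets its own test.

I'll still collect decay over 10 seconds at +100 mV and recovery over 30 seconds at −20 mV, in separate columns. Low currents that rescue poorly will go for trafficking and conduction checks. Ranking apparent affinity would take PIP2 analogues on excised patches. For this scan, I'll mark any slow mutant that starts low and catches up as needing more PIP2 and responding more slowly, with no affinity assigned.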